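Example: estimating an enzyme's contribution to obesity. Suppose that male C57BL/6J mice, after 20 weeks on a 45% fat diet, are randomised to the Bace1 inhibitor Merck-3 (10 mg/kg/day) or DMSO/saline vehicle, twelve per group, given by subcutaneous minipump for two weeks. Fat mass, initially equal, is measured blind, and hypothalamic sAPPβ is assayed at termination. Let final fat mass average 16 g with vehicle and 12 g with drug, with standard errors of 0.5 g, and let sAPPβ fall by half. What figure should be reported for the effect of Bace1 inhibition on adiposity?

The difference between the randomised groups is 4 g, or 25% of the vehicle mean. Its standard error is the square root of the sum of the two squared errors, about 0.71 g, giving a 95% confidence interval of roughly 2.5 to 5.5 g. Surgery, pump and solvent are shared by both groups.

The main question is whether Merck-3 reduces fat through some other action peculiar to its structure, including inhibition of a related protease or malaise that suppresses feeding. Halving sAPPβ shows that Bace1 was inhibited in the hypothalamus, though it does not prove that this caused the fat difference. To overturn the reading, an unrelated action would have to supply much of the 4 g. That is possible with a single compound, but nothing here points to it, and Bace1-deficient mice are known to be lean and resistant to diet-induced obesity. An effect in the genetically predicted direction, at a dose that demonstrably engages the target, is more likely to be mainly on-target. A structurally unrelated inhibitor, or treatment of knockout mice, would strengthen the attribution.

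It might also be tempting to double the effect because sAPPβ fell by only half. That would be unjustified, since cleavage of one substrate in one tissue need not track whole-body inhibition, and fat mass need not respond linearly. This limits extrapolation to the enzyme's total contribution but leaves the measured effect intact.

The figure to report is 4 g less fat than with vehicle, a 25% reduction, with a 95% confidence interval of about 2.5 to 5.5 g. It should be described as the effect of two weeks of Merck-3 at 10 mg/kg/day in diet-induced obese males, with hypothalamic sAPPβ halved, and it can reasonably be interpreted as the effect of partial Bace1 inhibition.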